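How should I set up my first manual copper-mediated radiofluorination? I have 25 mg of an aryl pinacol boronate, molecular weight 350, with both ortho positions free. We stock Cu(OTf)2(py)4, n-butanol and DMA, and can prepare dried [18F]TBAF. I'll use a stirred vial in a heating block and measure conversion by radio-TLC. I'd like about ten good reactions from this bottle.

You have three reacting components and little room to use an excess, so think about how they come together. A metal that joins two partners may be more effective if it binds a particular one first. Generous loading can hide a poor sequence, while a tight budget exposes it.

Your budget is about 7 µmol, or 2.45 mg, per run. At that level, simply mixing and heating can halve conversion and persuade you that the bottle is too small. Which sequence works has to be learned by experiment, and here it is fluoride with copper first, probably because their complex eases transmetalation. Support is still limited, so your substrate's gain may differ.

Dissolve 2.45 mg of boronate in 300 µL of DMA and, in another vial, about 4.9 mg of copper complex in 100 µL of DMA. Dry the fluoride with only 0.75 µmol of tetrabutylammonium bicarbonate, and redissolve it in 200 µL of n-butanol. Now add the copper solution alone and stir for 5 minutes at room temperature. When the time is up, add the boronate, stir at 110 °C for 10–15 minutes, cool, and quench with 1 mL of water.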